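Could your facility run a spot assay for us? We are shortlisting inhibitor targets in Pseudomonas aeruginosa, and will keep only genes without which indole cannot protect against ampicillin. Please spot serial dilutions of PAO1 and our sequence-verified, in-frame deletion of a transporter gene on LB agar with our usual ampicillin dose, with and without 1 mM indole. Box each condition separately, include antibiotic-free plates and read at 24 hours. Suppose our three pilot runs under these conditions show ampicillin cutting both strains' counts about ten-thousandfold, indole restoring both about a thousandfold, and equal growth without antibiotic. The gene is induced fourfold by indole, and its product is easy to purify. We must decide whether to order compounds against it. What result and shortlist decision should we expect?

Your rule is that a gene stays only if indole cannot protect without it, so let us put the pilot numbers against that. Ampicillin leaves about one cell in ten thousand able to form a colony. Indole raises that to about one in ten, and it does so in both PAO1 and the deletion. A required gene would have left the mutant near the lower figure.

Could the assay be hiding such a dependence? Indole is volatile and can reach neighbouring plates, but you box the conditions separately, and stray vapour would shrink the apparent rescue. A sickly mutant could distort the comparison, but the strains grow equally without antibiotic and are equally sensitive with it. Spot counts are coarse enough to miss a twofold difference, but hardly the loss of a thousandfold effect in three runs.

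Next consider the mutant itself. A sequence-verified, in-frame deletion makes leftover function or disruption of downstream genes unlikely. Another transporter might compensate, but it would probably also compensate when a selective inhibitor blocked this one, so redundancy does not save the target. A different ampicillin dose might reveal a small contribution, yet a contribution is less than your rule demands.

That leaves the two attractions. Fourfold induction shows that the gene responds to indole, which many genes may do without being needed for protection. Easy purification makes compounds convenient to test, but says nothing about whether inhibiting the protein would help.

I expect our run to repeat your pilots, with ampicillin cutting both strains about ten-thousandfold, indole restoring both about a thousandfold, and equal growth on antibiotic-free plates at 24 hours. We can run it as specified, but the decision need not wait for it. Drop this gene from the shortlist and do not order compounds against it. I am very confident of that decision for the conditions you have defined.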